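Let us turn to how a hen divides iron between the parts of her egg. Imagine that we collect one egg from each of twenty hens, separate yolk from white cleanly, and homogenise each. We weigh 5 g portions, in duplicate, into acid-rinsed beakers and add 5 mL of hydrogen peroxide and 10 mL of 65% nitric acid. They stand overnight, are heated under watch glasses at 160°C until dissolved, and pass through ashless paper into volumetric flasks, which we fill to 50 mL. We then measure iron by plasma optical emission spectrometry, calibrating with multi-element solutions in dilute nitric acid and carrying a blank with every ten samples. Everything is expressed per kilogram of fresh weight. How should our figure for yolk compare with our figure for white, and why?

We can begin with how each part is made. The hen's liver produces vitellogenin, which carries iron through the blood to the growing yolk. There it is cleaved to yield phosvitin, whose many phosphorylated serines hold the iron tightly as a store for the embryo. The white is added later, in the oviduct, and is nearly nine-tenths water. It contains plenty of the iron-binding protein ovotransferrin, but almost all of the binding sites are empty, which lets it withhold iron from bacteria.

As rough figures, then, we expect 30 to 70 mg of iron per kilogram of fresh yolk, and around 1 mg or less per kilogram of white. Making 5 g up to 50 mL gives us about 3 to 7 mg/L for yolk, which is easily measured, and 0.1 mg/L or less for white, where our blanks matter more and our precision will be poorer.

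We might wonder whether yolk fat, which can partly survive an open digestion, could distort the comparison. Hot nitric acid releases iron from the proteins even if a little fat remains on the filter, and we would have to lose well over nine-tenths of the yolk's iron to close the gap. Nor can water content explain the difference, since yolk has only about four times the solids of white.

Our yolk figure should be far higher, by several tens of times or more, because the yolk is where the hen stores iron for the chick.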